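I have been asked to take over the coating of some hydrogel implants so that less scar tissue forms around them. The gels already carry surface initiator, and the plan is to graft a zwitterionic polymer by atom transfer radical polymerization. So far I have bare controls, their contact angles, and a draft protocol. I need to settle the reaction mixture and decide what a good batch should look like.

My priority is keeping the chains short. A micrometre brush can wet perfectly yet cause more fibrosis than bare gel, probably because it roughens the surface. Chain length is roughly conversion × [monomer]/[free initiator], so I will use 500 mM monomer with 50 mM sacrificial initiator for about ten units. A good batch will show the graft chemically, barely change in contact angle, and be no rougher than bare gel by profilometry. If roughness rises severalfold, I will start again with more free initiator. The animal evidence is narrow, so I will still compare capsules against uncoated implants.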